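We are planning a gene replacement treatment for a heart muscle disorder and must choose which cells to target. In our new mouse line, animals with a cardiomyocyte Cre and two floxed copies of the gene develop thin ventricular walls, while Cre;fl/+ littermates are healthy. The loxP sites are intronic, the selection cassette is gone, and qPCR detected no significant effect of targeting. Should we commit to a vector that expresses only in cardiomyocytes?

Every affected mouse has two engineered copies in every cell, whereas every control retains a wild-type copy. Write mean wall thickness as W, then add and subtract the missing group, fl/fl without Cre:

W(Cre;fl/+) − W(Cre;fl/fl) = [W(Cre;fl/+) − W(fl/fl)] + [W(fl/fl) − W(Cre;fl/fl)].

Provided Cre;fl/+ resembles wild type, the first bracket measures damage from the allele itself. Only the second implicates cardiomyocytes, and it could be zero. Intronic insertions can nearly abolish protein even after cassette removal, while a short qPCR amplicon remains detectable.

Before choosing the vector, measure wall thickness and cardiac protein in all three genotypes and wild types at the same age.

If Cre-negative homozygotes are normal on both counts, targeting cardiomyocytes is reasonable once a reporter confirms where Cre acts. If they are partly affected, credit local deletion with only the second bracket. If they match the conditional mutants, the thinning could originate elsewhere, such as the epicardium or placenta. Obtain a better allele or demonstrate cardiomyocyte-specific rescue before committing.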